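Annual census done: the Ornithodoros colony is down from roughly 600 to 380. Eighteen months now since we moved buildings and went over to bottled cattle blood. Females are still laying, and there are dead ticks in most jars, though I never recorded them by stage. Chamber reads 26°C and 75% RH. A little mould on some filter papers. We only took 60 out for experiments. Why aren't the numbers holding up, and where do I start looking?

My best bet is that too few young ticks are reaching adulthood on the bottled blood. Experiments explain only 60 of the 220 lost, and adults live so long that they can keep laying while hiding a shortage of replacements. The move happened at the same time, though, so the blood isn't proven guilty.

Start by sorting the living and dead by stage in five or six jars, noting whether the dead are flat, engorged or stuck in a moult. Plenty of adults with few small nymphs would confirm poor recruitment. Look at old egg batches too, since laying doesn't guarantee hatching.

Flat, dead larvae suggest a missed first meal, unless yours moult without feeding, like O. moubata. O. tholozani larvae seem too small for membranes but engorge when immersed in blood. Put five, 14 to 32 days after hatching, in 100 µL of heparinised cattle blood overnight at 35°C, then wash in PBS, dry and house singly. This is unproven in other species, so try a few tubes and check survival and moulting.

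Flat, dead nymphs suggest they aren't feeding, so try fresher blood, a thinner membrane and a separate session for the smallest, at a measured 37°C. Deaths soon after engorging suggest contaminated blood or drug residues. Ask the supplier about its age, additives and cattle treatments, especially ivermectin, and use defibrinated or heparinised blood under a week old from untreated animals. Poor hatching or stalled growth can also be nutritional. Drop any routine antibiotics, which can remove the symbionts that supply B vitamins, and check that breeding jars contain males.

Shrivelled eggs and failed moults would point towards the chamber. Your settings suit most Ornithodoros, but verify them with an independent logger beside the jars for a week, and try 80 to 85% RH if things look dry. If deaths span all stages, ask about pest control in the new building. A little mould is probably just growing on waste, so change the papers and remove corpses, isolating jars where freshly dead ticks turn fuzzy.

At the next feed, split 60 to 100 young nymphs between your current blood and fresh blood, ideally from the previous host species. Compare engorgement, survival and moulting over a month, and switch if the fresh blood wins. If both do badly, move some jars to another incubator. Hold off on further withdrawals until nymph numbers rise.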